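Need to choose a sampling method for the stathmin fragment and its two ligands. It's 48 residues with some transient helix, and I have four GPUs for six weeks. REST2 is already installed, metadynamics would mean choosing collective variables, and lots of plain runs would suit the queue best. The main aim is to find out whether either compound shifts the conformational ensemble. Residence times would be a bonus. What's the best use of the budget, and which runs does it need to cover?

I'd use REST2, since it needs no collective variables and suits transient helix. Cover three systems: the peptide alone and with each ligand, all with identical box, salt and replica ladder. Run each twice from different starting conformations, because a shift only counts if it exceeds the difference between repeats. Keep the peptide-only runs even if time gets tight, since unbound frames from a ligand run can be biased towards extended shapes and suggest compaction that isn't there. Compare radius of gyration and helicity jointly, as a compact helical state can gain population without changing the mean size.

Use a force field made for disordered proteins, such as a99SB-disp with its own water. Start with about 16 replicas spanning effective temperatures of 300 to 500 K, scaling just the peptide, and aim for at least 20% exchange acceptance.

Spend the first few days benchmarking. You have 168 GPU-days, so at an aggregate 400 ns per GPU per day, six runs would get roughly 600 ns per replica after overheads. That may only resolve large shifts. Hydrogen mass repartitioning with a 4 fs step and NVIDIA MPS both help throughput. If you still fall short, do the free peptide and your better ligand properly first.

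Keep about 10% for plain runs started from bound frames, as exchanges destroy the kinetics needed for residence times. If the queue makes REST2 impractical, use ten or more independent plain runs per system, each of a few microseconds. Metadynamics only becomes preferable once you've identified a specific slow motion.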